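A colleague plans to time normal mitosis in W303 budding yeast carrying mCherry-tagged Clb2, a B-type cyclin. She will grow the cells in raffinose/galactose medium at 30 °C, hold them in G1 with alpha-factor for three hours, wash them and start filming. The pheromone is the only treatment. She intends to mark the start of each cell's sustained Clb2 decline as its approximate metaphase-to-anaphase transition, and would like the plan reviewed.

Her plan is sound. A wash followed by a Clb2 movie deserves a moment's thought because of what happens with the microtubule poison nocodazole. When W303 cells in this medium are washed after three hours in that drug, more than half of those that destroy all their Clb2 begin while the checkpoint protein Mad2 still forms foci, the usual sign of unattached chromosomes. In that experiment, anyone claiming that the checkpoint has been satisfied needs to score Mad2 in the same cells.

What she is washing away, however, is alpha-factor. It holds cells before DNA replication and spindle assembly, and it does not depolymerize microtubules. Her cells will enter mitosis with working spindles and will never sit in a drug-imposed checkpoint arrest from which they could leave prematurely. The fall in Clb2 reports activation of APC/C, the enzyme that also sets anaphase in motion, so it suits her purpose.

She should subtract background, smooth each trace and record the start of the sustained decline, just as she proposes.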